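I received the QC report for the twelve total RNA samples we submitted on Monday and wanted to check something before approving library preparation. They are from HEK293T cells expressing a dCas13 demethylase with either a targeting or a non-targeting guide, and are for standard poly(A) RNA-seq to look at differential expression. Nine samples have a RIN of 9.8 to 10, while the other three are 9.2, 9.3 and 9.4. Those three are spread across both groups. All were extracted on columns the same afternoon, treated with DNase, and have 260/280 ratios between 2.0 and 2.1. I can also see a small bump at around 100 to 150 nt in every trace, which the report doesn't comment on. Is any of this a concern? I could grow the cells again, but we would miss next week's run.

None of this is a concern. I'd approve library preparation and keep next week's run.

1. The RINs are all excellent. Poly(A) RNA-seq generally calls for 7 to 8 or above, and the gap between 9.2 and 10 is too small to matter. Having the three lower samples spread across both groups also means that quality isn't confounded with treatment.

2. The bump at 100 to 150 nt is almost certainly normal small RNA, mainly 5S and 5.8S rRNA with some tRNA. It is common in total RNA, with the amount depending on the column, and poly(A) selection will remove it. Degradation would instead show as a raised baseline and a shrinking 28S peak, which would have pulled down the RINs.

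3. Ratios of 2.0 to 2.1 are what you expect from clean RNA, and the DNase treatment takes care of the usual worry about genomic DNA.

When you approve, ask for all twelve to be prepared in one batch and sequenced as one pool. A stranded library with 20 to 30 million reads per sample is plenty for differential expression. If there is RNA left over, keep it at −80 °C so you can confirm demethylation at your target site and validate hits in the same samples.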